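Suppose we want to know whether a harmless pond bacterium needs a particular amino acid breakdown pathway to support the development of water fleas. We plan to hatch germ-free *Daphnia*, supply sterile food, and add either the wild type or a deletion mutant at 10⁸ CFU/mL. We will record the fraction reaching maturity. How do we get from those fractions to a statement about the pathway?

Each fraction arises from a strain, a diet and a starting dose d. With diet fixed, write the mutant's deficit as D(d) = P(d) − M(d), where P and M are the fractions maturing with parent and mutant.

The plan estimates D(10⁸). Calling the pathway dispensable assumes that D stays near zero at smaller doses. That assumption fails for *E. coli* fatty acid degradation mutants in *Aedes aegypti*: the deficit is absent at 10⁸ CFU/mL and present near 10³, even with normal growth and colonisation. It could fail in *Daphnia* too, and replication at 10⁸ cannot tell us.

We therefore need D at a low dose, verified by plating, with equal food and uninoculated controls. Since D cannot exceed P, the parent must perform well there. Try 10³ and, if it fails, raise the dose until it first works reliably.

A positive D can also reflect too few bacteria, so count viable cells in water and animals. Reduced counts require a look at growth or colonisation, while a deficit with normal counts goes on to complementation.

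We will run both doses and call the pathway dispensable, stating doses and diet, only if both upper confidence limits for D fall below a meaningful loss.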